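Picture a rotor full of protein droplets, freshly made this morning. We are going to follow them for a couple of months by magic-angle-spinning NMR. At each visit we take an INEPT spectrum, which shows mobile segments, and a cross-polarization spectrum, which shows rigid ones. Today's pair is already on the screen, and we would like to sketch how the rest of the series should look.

You may want to draw mirror images, but give each signal its own curve. Cross-polarization can appear within hours, grow, and level off. INEPT may dip slightly, then strengthen and sharpen, even beyond that plateau. Why? Probably the protein that is still liquid tumbles faster, so each molecule loses less signal during transfer. A bigger peak therefore need not mean more liquid. Keep measuring, and never force a decay through the points. Findings vary among labs, so track linewidths and transverse relaxation times to see whether your droplets behave this way.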